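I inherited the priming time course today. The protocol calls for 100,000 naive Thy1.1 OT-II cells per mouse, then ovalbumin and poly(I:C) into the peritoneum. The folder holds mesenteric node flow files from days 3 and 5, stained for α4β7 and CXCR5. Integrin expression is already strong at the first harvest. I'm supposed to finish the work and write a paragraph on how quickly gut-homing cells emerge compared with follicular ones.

First I need day 3 nodes from mice given only 5,000 cells. My instinct says that crowded precursors divide less, making our α4β7 estimate conservative, but in this system large transfers push the early fraction up. CXCR5 frequency doesn't detectably move with dose, so our protocol could give gut homing an artificial head start.

I'll set up 5,000, 50,000 and 200,000 cells alongside our usual 100,000, with one immunization mix and both harvest days. For each marker and day, I'll subtract the 5,000-cell percentage from that of each larger transfer and put a confidence interval on it. The α4β7 excess should shrink toward zero by day 5, which is why agreement on that day can't vouch for the earlier one.

Bleeding the mice won't substitute for taking nodes, since the low-dose group will have too few circulating cells to phenotype that early.

I'll write the timing paragraph from the low-dose data and label the inherited early values as dose-dependent if the gap appears. The mechanism is unsettled, so I won't claim one.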